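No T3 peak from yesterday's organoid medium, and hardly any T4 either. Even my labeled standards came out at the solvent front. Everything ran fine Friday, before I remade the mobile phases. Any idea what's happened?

The new mobile phases are almost certainly responsible. Assuming a reversed-phase column, standards at the solvent front mean far too much organic at the start of the run. Your samples can't be judged until retention is back.

These are the causes I'd check, in order:

- A and B may be swapped, or the aqueous bottle may contain mostly organic. Trace each line to its bottle and remake both phases, since the labels could be wrong. Use Friday's recipe, typically water for A and methanol or acetonitrile for B, each with 0.1% formic or acetic acid.
- The acid may be missing or the modifier wrong. Higher pH reduces iodothyronine retention, though it usually shifts peaks rather than eliminating retention. Test an aliquot of A, which should be around pH 2.7 with 0.1% formic acid.
- The A line may have taken in air during the bottle change, leaving the pump delivering mostly B. Purge each channel for about five minutes and check for steady pressure.
- The column may still have held strong wash or storage solvent, especially if only the first injections failed. Equilibrate with 10 to 20 column volumes at starting conditions.

The quickest clue is to overlay the pressure trace on Friday's. Lower starting pressure and an altered gradient profile suggest swapped or overly organic solvent, while ripple suggests air.

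After remaking, purging and equilibrating, inject a blank and then neat standards in starting mobile phase two or three times. If they still elute at the front, confirm the method and column selection, try a known good column, and have the pump's proportioning checked. If neat standards retain but spiked extracts don't, dilute the extracts with A to match the starting conditions.

Keep the remaining medium frozen and the extracts cold and dark until Friday's retention times return, then reinject. The weak T4 and missing T3 probably reflect elution with the salts, where they are suppressed or diverted to waste.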